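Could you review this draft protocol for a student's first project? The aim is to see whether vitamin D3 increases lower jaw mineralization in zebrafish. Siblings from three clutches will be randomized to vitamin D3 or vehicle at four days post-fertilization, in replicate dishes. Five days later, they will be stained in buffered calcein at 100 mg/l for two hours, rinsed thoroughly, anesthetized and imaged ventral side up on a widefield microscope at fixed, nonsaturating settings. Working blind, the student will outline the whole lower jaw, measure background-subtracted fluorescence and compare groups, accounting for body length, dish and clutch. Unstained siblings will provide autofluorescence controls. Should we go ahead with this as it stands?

Let's follow the signal from the fish to the final number. By nine days, much of the lower jaw is still cartilage, but the dentary has begun mineralizing and should bind calcein. Two hours in buffered dye at 100 mg/l is a reasonable exposure, and the ventral view gives us good access to the jaw.

The likeliest way for us to get a misleading increase is for vitamin D3 to change the size or general development of the larvae, so that a larger jaw simply returns more light. But we are accounting for body length, and the student outlines the anatomical jaw blind, so selection of bright patches should not drive the result. Including unmineralized tissue lowers the mean intensity in both groups without creating a treatment difference.

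Could the light come from somewhere else? Swallowed calcein makes the gut bright, and unstained siblings cannot control for that. However, the gut lies well behind the jaw, while thorough rinsing and background subtraction deal with most free dye and diffuse haze. Widefield imaging will admit some light from neighboring bones, but the jaw is nearest the objective and in focus, so this should be a modest contribution. Autofluorescence is covered, and fixed, nonsaturating settings keep intensities comparable.

We should also ask whether calcein reports the right thing. It binds accessible mineral, so it does not measure calcium mass directly. In these very thin, growing bones, though, more mineralized surface and more deposition are both reasonable meanings of increased mineralization. Altered dye uptake is conceivable, but we have no particular reason to expect it to dominate after a long immersion. Finally, randomizing within clutches and accounting for replicate dishes keeps a good clutch or a bad dish from masquerading as a drug effect.

None of these leaves much risk of a misleading answer to the question the student is asking. We should go ahead as it stands.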